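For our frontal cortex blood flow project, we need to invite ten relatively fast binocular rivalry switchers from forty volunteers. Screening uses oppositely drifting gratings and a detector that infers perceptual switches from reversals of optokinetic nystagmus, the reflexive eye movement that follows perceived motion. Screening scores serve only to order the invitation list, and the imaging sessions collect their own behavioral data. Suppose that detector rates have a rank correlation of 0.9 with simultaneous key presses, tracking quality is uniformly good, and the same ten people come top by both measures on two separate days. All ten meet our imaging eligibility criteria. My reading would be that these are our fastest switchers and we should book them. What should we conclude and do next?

The screen only has to identify ten relatively fast switchers among forty, so an error matters only if it changes who is invited.

One possibility is that the detector saturates. Rivalry percepts typically last around one to three seconds, while eye movements follow a reversal within a few hundred milliseconds. Very brief percepts could be missed, compressing rates at the fast end. A constant lag would not change the count, however, and compression would largely preserve the order. Key presses selecting the same ten leave little room for a consequential effect.

False reversals from blinks or lost tracking could instead promote people with noisy recordings. Uniformly good tracking argues against this, and such artifacts would not produce matching key presses. Conversely, an eagerness to press keys would not by itself generate reversals of nystagmus.

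Chance could also shuffle the boundary. A few minutes of viewing gives perhaps a hundred switches, with an uncertainty of roughly five to ten percent, and a rank correlation of 0.9 alone would allow some exchanges around tenth place. Here, though, membership is identical by both measures on two days, which directly answers that concern. Some regression toward the mean may occur, but it is unlikely to turn this group into ordinary switchers.

Both measures were collected during active reporting, which can itself alter switching rates and frontal activity. Rates can also change with the stimulus and setting. Those effects would matter if the screening values were used to explain blood flow, but they only order invitations, and imaging supplies its own behavioral data. A modest shift in absolute rate would leave the purpose of selection intact. Eligibility removes nobody, so there is no need to reach further down the list.

The evidence supports, with high confidence, the conclusion that these are the fastest ten of the forty under the screening conditions. Further validation is very unlikely to change an invitation, and all ten should be booked.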